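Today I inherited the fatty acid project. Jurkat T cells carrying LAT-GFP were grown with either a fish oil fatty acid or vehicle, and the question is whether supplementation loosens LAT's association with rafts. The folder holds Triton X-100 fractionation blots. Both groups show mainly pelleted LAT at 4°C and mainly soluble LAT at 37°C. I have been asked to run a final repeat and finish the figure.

What would I see if the supplement really did loosen LAT? Quite possibly these same blots. A poor hold can survive the cold, and a good one still fails at 37°C, so another repeat would settle little. I need a condition that vehicle cells only just withstand.

I'll try vehicle cells at 15, 20 and 25°C. The support for 20°C is slim and comes from another organism, so I'll take whichever first releases a little LAT, and commit to it before touching supplemented cells.

Both groups then get 10 minutes in 1% Triton, with buffer and block already at temperature. My bench fluctuates too much to trust. I'll spin, blot equivalent amounts of each fraction, subtract background and run Welch's t-test on pellet/soluble ratios from at least three separate cultures. The old temperatures stay as controls, and I'll add cytosolic GFP cells to verify lysis.

If only the middle condition shifts, I can claim weaker detergent resistance. I couldn't say whether lipids or LAT palmitoylation changed, and I should check localization by microscopy.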